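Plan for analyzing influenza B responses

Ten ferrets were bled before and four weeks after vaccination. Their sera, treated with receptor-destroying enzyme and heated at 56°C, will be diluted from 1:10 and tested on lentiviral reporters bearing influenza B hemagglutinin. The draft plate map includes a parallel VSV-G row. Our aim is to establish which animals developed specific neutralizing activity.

These sera come from ferrets, whose serum can neutralize VSV-G nonspecifically despite heat and enzyme treatment. A falling control curve could therefore wrongly disqualify a responder. Our first-choice control will be the RD114-derived envelope RdPro. As evidence is thin, we will pilot both envelopes with several paired sera at every dilution, including 1:10. We will express background-subtracted signals as percentages of each virus's background-subtracted no-serum signal, accepting a control that stays near 100% without a trend. VSV-G inhibition will not invalidate a titer when RdPro is flat and prevaccination serum spares the target.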